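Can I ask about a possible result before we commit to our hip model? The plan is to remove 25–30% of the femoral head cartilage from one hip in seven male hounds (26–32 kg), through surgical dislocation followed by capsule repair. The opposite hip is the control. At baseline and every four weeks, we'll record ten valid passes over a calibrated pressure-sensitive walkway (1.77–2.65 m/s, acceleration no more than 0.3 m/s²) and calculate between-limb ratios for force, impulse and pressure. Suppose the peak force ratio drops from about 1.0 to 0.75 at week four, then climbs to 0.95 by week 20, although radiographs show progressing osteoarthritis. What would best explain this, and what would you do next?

The best explanation is that the dogs recover from surgical pain and regain limb use while structural osteoarthritis progresses. I would treat gait and joint structure as separate outcomes.

At week four, dislocation, capsule repair and synovitis will all contribute to unloading. As the tissues heal, inflammation settles and muscle recovers, loading improves. Osteophytes and sclerosis can keep developing meanwhile, and radiographic severity tracks lameness poorly in dogs. A ratio of 0.95 could represent mild residual lameness or normal variation, depending on your baseline scatter.

Your speed window is fairly wide, and faster trotting raises peak force and shortens contact time. However, both hind limbs are measured in the same pass, so those effects largely cancel in the ratio. Speed might alter a lame dog's asymmetry by a few points, but it is very unlikely to produce a 25-point fall and 20-point recovery across seven dogs averaged over ten passes each.

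Next, I would plot each dog's weight-normalised force and impulse for all four limbs to describe how load is redistributed, add hip range of motion, pain scores and thigh girth, and confirm cartilage damage by endpoint histology. If you need to attribute the early deficit to the cartilage defect itself, include a dislocation-only sham group. This result would support a model of structural osteoarthritis, but would leave little room to show a treatment benefit in peak force at week 20.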